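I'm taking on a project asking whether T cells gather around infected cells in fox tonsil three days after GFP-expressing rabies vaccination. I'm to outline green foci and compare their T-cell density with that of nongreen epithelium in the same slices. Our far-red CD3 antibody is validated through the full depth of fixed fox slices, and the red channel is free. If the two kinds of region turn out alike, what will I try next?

I could suspect poor CD3 staining, but the validation covers this species and thickness.

More troubling is that absence of a label defines my comparison group. When a label can disappear from true cases, some of them end up among the controls, and a real contrast gets diluted.

By day 3, nongreen epithelium isn't necessarily uninfected. Although GFP and nucleoprotein coincide on day 1, from day 2 there are cells with abundant nucleoprotein and no fluorescence, probably because soluble GFP doesn't last as inclusions do. Any T cells around those would be credited to healthy tissue, and I might wrongly dismiss recruitment.

So my next move, better made from the start, is to redraw the map by nucleoprotein. I'll stain it with Alexa 568, using antibodies that don't cross-react with the CD3 reagents, and threshold against unvaccinated and secondary-only slices. Foci will comprise nucleated cells with cytoplasmic staining, whatever their GFP, and comparison regions must lack that staining. I'll flag signal confined to phagosomes, annotate each focus for GFP afterward, and repeat the T-cell comparison with the new outlines.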